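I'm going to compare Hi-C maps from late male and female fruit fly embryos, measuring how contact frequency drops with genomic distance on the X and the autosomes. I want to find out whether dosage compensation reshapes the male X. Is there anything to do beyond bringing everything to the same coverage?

Yes, treat homolog pairing as its own variable. Even at equal coverage, the male X decays more slowly, by about 0.1 in log-log slope. It is both compensated and unpaired, and either could be responsible.

After downsampling, fit slopes over 50–375 kb for active and inactive chromatin separately, comparing the male X with the female X and the autosomes. If only active regions shift, pursue activity first. If both kinds do, as expected, manipulate pairing or compensation while holding the other steady before crediting either one.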